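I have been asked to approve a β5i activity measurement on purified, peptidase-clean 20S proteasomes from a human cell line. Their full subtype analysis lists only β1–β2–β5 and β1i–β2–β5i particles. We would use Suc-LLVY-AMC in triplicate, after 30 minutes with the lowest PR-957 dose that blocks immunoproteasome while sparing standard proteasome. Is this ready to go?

Stray enzymes could cleave the substrate, but the preparation is free of them.

I pause instead at calibrating on one particle and measuring another. A pressure gradient that inhibits short lymph vessel segments can leave healthy long ones apparently unresponsive. For that sort of error, I would need a target that demands more than my reference does. Among proteasomes, that is β1–β2–β5i, whose surviving activity gets booked as β5.

My sample has an intermediate, but it is the double one, carrying β1i, which does not share that extra requirement. With the single intermediate known to be absent, the routine calibration applies. I will approve the plan, run matched vehicle wells, and report the inhibited fraction as β5i's share of activity.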